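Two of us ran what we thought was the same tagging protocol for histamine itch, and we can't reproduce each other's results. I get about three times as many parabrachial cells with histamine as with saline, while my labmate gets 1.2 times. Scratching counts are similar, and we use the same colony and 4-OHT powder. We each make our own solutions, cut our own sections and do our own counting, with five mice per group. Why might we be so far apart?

My best bet is counting, since including faint cells or neighboring regions dilutes the ratio. Similar scratching suggests the histamine is fine. Recount each other's slides blind, then compare absolute counts.

- If the ratio follows the counter, agree on thresholds and boundaries.
- If it follows the slides, first match section levels, focusing on the lateral parabrachial nucleus.
- If your labmate's saline counts are high, suspect handling stress and standardize habituation.
- If their histamine counts are low, suspect 4-OHT preparation or timing. Use the same vehicle and delay, and make it fresh and fully dissolved.

Plot individual mice too, because with five per group, one or two odd controls could explain the gap. If it remains unresolved, both inject littermates from shared solutions on one day, then process everything together.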